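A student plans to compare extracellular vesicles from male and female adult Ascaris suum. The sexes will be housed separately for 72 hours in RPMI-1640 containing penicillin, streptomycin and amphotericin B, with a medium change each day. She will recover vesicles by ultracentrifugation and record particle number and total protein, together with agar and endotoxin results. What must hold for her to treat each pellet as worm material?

The drug list lacks ciprofloxacin. Cultures of adult Ascaris suum need it to stay free of mycoplasma, though published mention of this is only incidental. The procedure she needs follows from what each stage lets through.

First, the medium determines what survives. Penicillin attacks a cell wall that mycoplasma do not have, they frequently tolerate streptomycin, and amphotericin B is aimed at fungi. Ciprofloxacin blocks their DNA replication, so it should join the other three, at 10 µg/mL in the washes and 5 µg/mL in culture.

Second, the centrifuge determines what is measured. Surviving mycoplasma sediment with vesicles, altering her readings by an unknown amount.

Third, the checks determine what she notices. Agar rarely reveals mycoplasma and endotoxin assays do not detect them, so clean and contaminated flasks can have identical records. Only a dedicated assay on each day's medium tells them apart.

She should therefore use all four drugs and test daily, withholding any positive harvest, confirming it by PCR and starting again with fresh worms and new tests. She should compare the sexes using only harvests that pass both plating and the mycoplasma assay.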